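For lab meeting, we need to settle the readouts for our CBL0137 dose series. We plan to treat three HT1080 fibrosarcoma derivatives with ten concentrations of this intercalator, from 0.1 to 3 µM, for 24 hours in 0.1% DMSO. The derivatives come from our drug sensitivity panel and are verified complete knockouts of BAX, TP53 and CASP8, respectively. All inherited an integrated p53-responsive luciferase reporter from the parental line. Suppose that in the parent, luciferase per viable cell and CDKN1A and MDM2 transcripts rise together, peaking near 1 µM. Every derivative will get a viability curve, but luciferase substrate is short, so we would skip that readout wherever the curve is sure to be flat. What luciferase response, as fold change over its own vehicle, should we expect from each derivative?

The easy prediction is that the BAX and CASP8 knockouts respond like the parent while the TP53 knockout stays at onefold. Before we skip that line, though, we need to know that only p53 can raise this signal.

CBL0137 activates p53, but it does so by intercalating, destabilizing nucleosomes and trapping FACT on chromatin. Our reporter is integrated, so it is chromatin too. If it is partly silenced, the drug could open it and increase transcription from its basal promoter without p53. Some labs have seen this with such intercalators, while others have not. The parallel rise of CDKN1A and MDM2 supports p53 activation in the parent, but we would see the same pattern if chromatin opening supplied much of the light.

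Residual p53 is excluded by the complete knockout, and DMSO is matched in the vehicle. Neither fact excludes derepression. Losing p53 may also lower the vehicle signal, so a small absolute gain could give a large fold change.

BAX and caspase-8 act in apoptosis and aren't needed for p53-driven transcription. Their loss could change survival at high doses, but normalizing per viable cell should absorb much of that. General transcriptional inhibition could still pull all the curves down near 3 µM.

We should therefore expect roughly parental fold changes from the BAX and CASP8 knockouts, peaking near 1 µM, and I'm fairly confident of that. For the TP53 knockout, I lean toward a rise above onefold, probably with less absolute light. That remains an inference, and its fold change could be anywhere from negligible to parental or greater.

No curve is sure to be flat, so let's read luciferase in all three. If substrate won't stretch, we can thin the BAX and CASP8 doses and keep the full TP53 series, which tells us whether this reporter measures p53 under this drug.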